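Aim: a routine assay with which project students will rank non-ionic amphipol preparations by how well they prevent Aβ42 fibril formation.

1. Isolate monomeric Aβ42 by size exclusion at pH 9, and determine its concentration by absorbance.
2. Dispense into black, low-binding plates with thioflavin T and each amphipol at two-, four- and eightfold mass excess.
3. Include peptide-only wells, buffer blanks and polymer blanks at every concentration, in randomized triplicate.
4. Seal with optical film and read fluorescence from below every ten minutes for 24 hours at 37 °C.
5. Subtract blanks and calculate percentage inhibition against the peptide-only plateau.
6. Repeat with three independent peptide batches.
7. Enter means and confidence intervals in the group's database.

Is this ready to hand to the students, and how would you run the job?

What we want to rank is fibril formation, while what we measure is dye fluorescence, so we need to see where those could part company. The peptide preparation looks sensible. Size exclusion at pH 9 removes seeds and slows aggregation during handling, provided every well then reaches the same assay pH. Measuring concentration before adding polymer avoids absorbance interference. Low-binding plates limit surface losses, and sealing controls evaporation.

Amphipols have hydrophobic domains that can take up thioflavin T and make it fluoresce. Blanks at every concentration handle that background, but they contain no fibrils. They cannot tell us whether a polymer withholds dye from fibrils or coats the sites where it binds. Being non-ionic reduces electrostatic attraction to the cationic dye, but leaves these hydrophobic interactions possible. At up to eightfold mass excess, either could produce convincing, dose-dependent inhibition with no loss of fibrils. Polymers might also change fibril structure and hence brightness. Because these effects could differ between preparations, they could reorder the ranking while reproducing perfectly across peptide batches.

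We might also worry that a plateau comparison confuses delay with prevention. However, we collect complete curves, so late rises will be visible, and inhibition over 24 hours is a reasonable working definition. Likewise, a polymer that traps oligomers still prevents fibrils, which is all we are claiming.

I would hand this over after adding two precautions. First, the students should add each amphipol, at each concentration, to preformed fibrils with dye and compare the signal with a buffer addition. An immediate drop would suggest interference. Second, before ranking a new preparation, we should check its endpoint without the dye, by pelleting fibrils and measuring peptide in the pellet and supernatant on a gel. Where the methods disagree, we should withhold the fluorescence score from the database. I am fairly confident that uncorrected interference is a real risk to the ranking, though I cannot predict its size for these polymers.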